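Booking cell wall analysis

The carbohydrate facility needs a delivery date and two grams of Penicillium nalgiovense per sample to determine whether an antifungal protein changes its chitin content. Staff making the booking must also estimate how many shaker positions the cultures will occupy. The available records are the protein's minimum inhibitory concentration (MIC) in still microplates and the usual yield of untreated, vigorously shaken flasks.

Book only after titrating to well below MIC/100 under production conditions. Protein added at inoculation can eliminate shaken growth near MIC/60 and leave only about 5% near MIC/130, even in richer, more heavily seeded broth.

1. Run a control and twofold steps from MIC/16 to MIC/1,000, extending as needed, because those fractions rest on little evidence.
2. Divide two grams by the yield at a reproducibly inhibitory dose and round up, since treated yield determines positions per sample.
3. Reserve brief treatment of pregrown mycelium for acute questions, because it measures a different response.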